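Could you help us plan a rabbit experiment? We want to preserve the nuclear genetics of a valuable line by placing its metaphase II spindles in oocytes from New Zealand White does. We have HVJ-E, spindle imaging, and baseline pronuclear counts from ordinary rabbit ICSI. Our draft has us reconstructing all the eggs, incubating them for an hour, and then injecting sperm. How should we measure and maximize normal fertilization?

Make the timing of injection your first experiment. In mice, spindle transfer can activate eggs despite the use of HVJ-E, so an incubation before ICSI lets some leave metaphase II unfertilized. Injecting beforehand and exchanging spindles promptly can preserve nearly the ordinary ICSI rate. However, that evidence comes from one laboratory's mice, and others have had mixed outcomes. You will need to check it in rabbits, using stock animals first.

Treat these mouse settings as starting values, and keep each group small enough to finish uninterrupted.

1. Deliver the sperm into a recipient that still has its own spindle, avoiding that region.
2. Immediately begin 5–10 minutes in cytochalasin B at about 2.5 µM. The dose is low because lingering drug can stop the second polar body from forming, though its separate benefit is untested.
3. Enucleate with a pipette whose bore is 15 µm.
4. Draw the donor spindle into a 12 µm pipette. To limit mitochondrial carryover, move it to 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium mixed 5:3:2. Expel and swing off the cytoplasm at one end and then the other, preserving the membrane.
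5. Without waiting, treat half the karyoplast with HVJ-E for 40–60 seconds. Insert it through the zona and press it onto the recipient for 3–5 minutes.
6. Wash the fused eggs thoroughly and return them to culture.

In every session, divide eggs of the same age among this sequence, your draft sequence, and ICSI alone. About 80 per arm is a reasonable start for detecting a gap of around twenty percentage points. Report the proportion of reconstructed eggs with two pronuclei and a second polar body, using injected eggs as the control denominator.

Also fix a subset for tubulin and DNA staining, including draft-sequence eggs just before ICSI. Anaphase figures there would indicate that meiosis restarted without sperm.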